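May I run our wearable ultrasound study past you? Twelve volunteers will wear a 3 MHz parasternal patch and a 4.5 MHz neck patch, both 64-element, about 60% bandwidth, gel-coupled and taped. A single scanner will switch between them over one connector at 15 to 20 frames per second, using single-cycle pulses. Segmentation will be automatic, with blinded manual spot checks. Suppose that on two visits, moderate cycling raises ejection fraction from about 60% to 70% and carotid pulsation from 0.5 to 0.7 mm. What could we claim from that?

I'll follow the signal from transmission to the final numbers. The patches' bands overlap, at roughly 2.1 to 3.9 and 3.2 to 5.9 MHz, so could one contaminate the other? They take turns, aim at different places and sit perhaps 15 to 20 cm apart. At about 0.5 dB per centimetre per megahertz, that path costs over 20 dB before beam misalignment, bone and lung are counted. Echoes fade within about a millisecond, against frame intervals of 50 to 67 ms. Switch leakage should be weak too, and would have to shift a traced boundary specifically during exercise. Your spot checks should reveal ghosts that strong.

Next I consider what sampling leaves behind. At around 120 beats per minute, there are only 8 to 10 frames per beat, or half that if the rate is shared. Missing the extremes tends to underestimate both ejection fraction and pulsation, more so during exercise, so it works against your increases. The neck patch's axial resolution is roughly 0.3 mm, but an isolated wall echo can be located more finely than that, making a 0.2 mm change measurable across beats.

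Finally, the anatomy could move relative to the taped patches. A shifted cardiac plane could bias ejection fraction by a few points, but a consistent ten-point artifact across two visits seems unlikely if the checked images retain the same landmarks. Measuring between both carotid walls largely cancels whole-vessel movement.

I think you could claim that the system detects repeatable, physiologically plausible responses to moderate cycling in these twelve volunteers: about ten percentage points in estimated ejection fraction and 0.2 mm, or 40%, in carotid pulsation. Claiming absolute accuracy would need comparison with standard ultrasound, and the greater pulsation doesn't by itself show a more compliant artery, because pulse pressure also rises.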